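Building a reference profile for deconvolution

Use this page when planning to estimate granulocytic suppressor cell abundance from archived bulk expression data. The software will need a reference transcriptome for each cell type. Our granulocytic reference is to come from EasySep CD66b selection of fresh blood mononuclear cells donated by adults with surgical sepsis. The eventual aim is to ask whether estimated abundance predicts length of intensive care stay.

1. Stain each candidate product for viability, CD14 and CD66b after Fc blocking. In these patients, this selection recovers CD66b-low CD14⁺ monocytic cells besides CD66b-high granulocytes, so CD66b positivity alone cannot qualify a reference.
2. Count both populations among live singlets, retaining monocytes in the scatter gate and including CD14⁺ cells with background CD66b. The usual proportion remains uncertain, so use your own count.
3. Calculate the monocytic RNA share as fr/(fr + 1 − f), where f is the monocytic cell fraction and r is their per-cell RNA yield relative to granulocytes. Assumed values of 0.2 and 4 give one half. Such a reference could make the software assign monocyte signal to granulocytes, distorting any association with length of stay.
4. Accept products whose share is negligible. Label the others as mixtures, with both proportions, because every later estimate inherits the label.
5. To replace a mixed reference, first try sorting CD66b-high CD14⁻ cells. Sorting can itself disturb granulocytes, so review composition, recovery and activation, and build the reference from products that pass.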